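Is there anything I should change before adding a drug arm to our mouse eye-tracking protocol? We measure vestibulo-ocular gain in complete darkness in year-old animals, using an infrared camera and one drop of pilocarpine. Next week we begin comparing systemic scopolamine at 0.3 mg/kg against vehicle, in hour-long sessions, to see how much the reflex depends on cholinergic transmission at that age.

Pupil width is a contest between a muscarinic constrictor and an adrenergic dilator. Scopolamine blocks the constrictor's receptors, which pilocarpine also needs, so expect oversized pupils that track poorly. Keep the pilocarpine and add brimonidine 0.2%/timolol 0.5% drops, because brimonidine turns down the drive to the dilator. Use both for every recording, including vehicle and baseline, to keep the comparison fair. This advice comes from reported practice without comparative pupil measurements, so first confirm that a minimal dose keeps scopolamine-treated mice trackable and alert for your full hour in darkness.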